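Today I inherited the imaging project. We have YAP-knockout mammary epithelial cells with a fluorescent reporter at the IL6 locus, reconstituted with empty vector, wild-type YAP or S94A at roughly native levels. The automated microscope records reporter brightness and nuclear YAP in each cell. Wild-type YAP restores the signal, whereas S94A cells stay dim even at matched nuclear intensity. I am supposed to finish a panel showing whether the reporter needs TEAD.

What does the failed rescue tell me? Matching nuclear intensity rules out a shortage of protein in the nucleus, but it cannot reveal which interaction was lost. S94A loosens YAP's association with both TEAD and SRF, and imaging more cells will never separate those explanations.

The central panel must therefore show what happens when I take TEAD away from the wild-type rescue. I will check which paralogs are present, then give the vector and wild-type lines either control shRNA or shRNA covering all of them. Parallel wells will get SRF shRNA. Before trusting the images, I need qPCR showing reduced CYR61 and ANKRD1.

Using well averages, I will subtract vector brightness from wild-type brightness in each background, then divide the depleted difference by the control difference. I will plot raw intensities too, in case the baseline moves. If healthy cells lose the whole rescue, that supports a TEAD requirement, which I will check with shRNA-resistant TEAD. If the ratio stays around one or climbs, the evidence goes against a requirement, though leftover TEAD could still contribute.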